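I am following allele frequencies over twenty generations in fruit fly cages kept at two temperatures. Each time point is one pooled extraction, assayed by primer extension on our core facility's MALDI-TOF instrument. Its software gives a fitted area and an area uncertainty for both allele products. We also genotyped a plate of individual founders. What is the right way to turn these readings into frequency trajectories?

Begin by reducing every area by its own uncertainty, in founders and cages alike. Peak fitting can assign area to an absent product, so with raw ratios an allele that has been lost may seem to linger. Subtraction can sharpen the homozygote clusters considerably, and heterozygotes scarcely shift.

Call the reduced A and B areas x and y. Exclude readings totalling less than roughly 3, raise leftover negatives to zero, and take p = atan2(y, x)/(π/2), working in radians.

Then build a calibration for each SNP from the founders. Their AA, AB and BB means of p correspond to frequencies of 0, 0.5 and 1. Join those points with straight lines and read off each cage, clamping anything beyond them. If BB founders average 0.85, correcting only for heterozygote imbalance would make a fixed allele look stalled short of fixation.

The benefit of subtraction may be small on your instrument, so compare founder cluster plots with and without it. It could also erase a weak real peak, so genotype individual flies before declaring an allele lost.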